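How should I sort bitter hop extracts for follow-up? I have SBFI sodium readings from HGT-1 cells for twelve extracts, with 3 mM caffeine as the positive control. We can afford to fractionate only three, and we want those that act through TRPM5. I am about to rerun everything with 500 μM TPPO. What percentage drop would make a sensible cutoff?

Rank the extracts by TRPM5 knockdown instead. Confirm silencing by qPCR, include mock and non-targeting controls, and score 1 − response(knockdown)/response(control), each response being the fractional rise over matched vehicle.

A TPPO cutoff could reject real hits. At 500 μM, TPPO itself produces a caffeine-sized signal and roughly doubles your positive control, although that control is mostly TRPM5-dependent. Nicotine also moves the baseline, and the TRPM4 blocker 9-phenanthrol interferes spectrally with SBFI. Little is established beyond this line and concentration, so test any lower TPPO dose without extract first.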